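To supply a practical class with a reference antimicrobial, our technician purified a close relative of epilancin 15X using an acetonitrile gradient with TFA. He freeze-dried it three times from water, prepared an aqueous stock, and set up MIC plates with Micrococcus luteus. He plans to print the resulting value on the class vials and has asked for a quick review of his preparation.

Strongly cationic peptides keep their trifluoroacetate even after repeated drying from water. With epilancins, amounts too small to trouble the bacteria can still inflate the MIC, so his labels could understate potency. He should dissolve the dried peptide in 2 mM HCl, freeze it, and lyophilize it, doing this at least three times. He can then make a water stock, determine its concentration, and assay again. The gain is unproven for this relative, but replicate plates comparing equimolar old and new stocks would show whether it matters.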